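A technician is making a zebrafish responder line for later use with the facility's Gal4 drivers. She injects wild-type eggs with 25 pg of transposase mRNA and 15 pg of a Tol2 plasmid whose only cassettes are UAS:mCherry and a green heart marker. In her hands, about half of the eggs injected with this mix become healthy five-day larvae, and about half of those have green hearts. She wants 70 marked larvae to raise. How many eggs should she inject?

Scaling up fails when the construct kills the embryos that express it, as happens with ubiquitous Gal4-VPR integrated through Tol2. Here the plasmid carries only Gal4's binding sites and the eggs are wild type. No Gal4 protein is made, so the ordinary yield calculation applies.

Start with N injected eggs. A fraction h develops into healthy larvae, leaving N × h. A fraction m of those shows the heart marker, leaving N × h × m. Setting that equal to the target T gives N = T/(h × m).

With T = 70, h = 0.5 and m = 0.5, she needs 70/0.25 = 280 eggs. Adding a quarter for variation between clutches brings the total to 350. If a poor clutch leaves her short, injecting more is the right response.

She should keep the construct and dose, raise the healthy larvae with green hearts, and outcross the adults to identify founders. A cross to an established tissue-specific Gal4 line will then confirm that mCherry responds.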